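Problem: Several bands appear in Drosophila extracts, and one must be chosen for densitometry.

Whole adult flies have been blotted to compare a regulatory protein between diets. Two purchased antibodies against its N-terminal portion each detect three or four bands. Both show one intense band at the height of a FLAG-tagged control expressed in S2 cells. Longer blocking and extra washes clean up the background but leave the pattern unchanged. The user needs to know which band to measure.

The usual approach is to measure the intense shared band beside the tagged control, but all of that evidence can point to the wrong protein. Antibodies with overlapping immunogens can share cross-reactions, intensity favors abundant proteins, and FLAG can retard migration beyond what its mass suggests. The target may be a dim band farther down.

Remedy: Treat each plausible band as a separate candidate.

1. Mark both immunogens on the protein. If they overlap, count them as one line of evidence and add a C-terminal antibody. Extra bands do not disqualify an antibody from detecting the right one.
2. Transfect S2 cells with tagged, untagged and empty vectors. Blot them together with an antibody to the protein, and use the untagged product as the reference. Distrust any candidate above a longer, similarly modified tagged construct.
3. Consult mRNA data, and replace whole flies with a tissue or stage that expresses the gene strongly.
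4. Run the decisive comparison, which is null or RNAi material against equally loaded parental material, with every antibody. Measure the transcript yourself, since an insertion stock may still make it intact. Look for the band that weakens on all the blots.
5. If there is no clean null, include a species whose protein differs within one immunogen. The candidate should be missing with that antibody yet visible with one against a conserved region. Enrich a scarce target first, using phosphate-affinity beads if it is phosphorylated, so that a blank is meaningful.

Interpretation: Measure the band that tracks depletion, reacts with antibodies to unrelated regions and agrees with the untagged reference. If it is a doublet, test each purified band for phosphorylation by mass spectrometry. Bands unaffected by effective depletion are probably nonspecific. Without controls, record sizes only.

Limits: The evidence behind this advice is narrow, so measure your own tag shift in step 2. If a verified null already identifies the band with your antibody and tissue, the rest is largely unnecessary.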